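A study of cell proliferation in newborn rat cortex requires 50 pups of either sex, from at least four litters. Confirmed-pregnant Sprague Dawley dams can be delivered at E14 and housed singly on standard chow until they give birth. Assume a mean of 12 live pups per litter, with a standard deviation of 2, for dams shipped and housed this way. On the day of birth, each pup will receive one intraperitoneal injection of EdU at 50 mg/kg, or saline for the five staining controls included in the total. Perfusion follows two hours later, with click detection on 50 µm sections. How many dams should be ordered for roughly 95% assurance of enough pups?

Four dams would meet the litter requirement, but they would give 48 pups on average. Treating litters as independent, the standard deviation of the total is 2 times the square root of four, or 4 pups. Using 49.5 as the cutoff because pups come in whole numbers, the chance of reaching 50 is only about 35%.

Five dams give an expected 60 pups with a standard deviation of about 4.5. The cutoff now sits 2.35 standard deviations below the mean, which corresponds to roughly 99% assurance. Put another way, the five litters need only average ten pups each. Litter sizes aren't exactly normal, but that leaves room for a somewhat heavier lower tail before you drop below 95%.

What could justify a sixth is something that makes the usable number smaller than the number born alive. Nonpregnancy is the usual concern with timed matings, but these dams are confirmed pregnant. Shipping stress and single housing could affect yield, but your figures already describe live pups from dams treated this way, so another allowance would count those effects twice. Losing a whole litter remains a small risk, although using the pups on the day of birth leaves little time for neglect or cannibalism, and nothing here suggests departing from the distribution you were given.

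The procedure doesn't raise the requirement either. Both sexes count, and the five saline controls are already among the 50. EdU at 50 mg/kg is a conventional labelling dose, and a two-hour survival is too short for its delayed effects on dividing cells to cost you animals. An injection could leak or a perfusion could go poorly, but you would typically have about ten spare pups. The dams may also deliver on different days, which affects your schedule without changing the count, since each litter is used on its own day of birth.

A sixth dam would therefore mostly add another dozen surplus animals to a plan that already exceeds your target. Order five dams.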